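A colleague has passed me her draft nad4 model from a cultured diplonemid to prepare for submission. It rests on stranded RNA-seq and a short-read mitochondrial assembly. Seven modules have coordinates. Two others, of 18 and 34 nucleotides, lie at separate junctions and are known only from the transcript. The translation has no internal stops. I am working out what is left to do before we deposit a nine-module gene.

Submitting this as it stands could invent two modules, shorten real ones and conceal their editing sites. Diplonemid A-to-I and C-to-U edits often crowd together near junctions, where an aligner simply gives up. The clean translation would look the same either way.

So my first task is to test the neighbours of each piece. I will pull 50 genomic bases beyond the upstream hit and 50 ahead of the downstream hit, on the transcript's strand. After collapsing G into A and T into C in both DNA and cDNA, I can walk inward from each side without gaps. Then I will return to the real bases, since only DNA A becoming cDNA G and DNA C becoming cDNA T count as edits. I won't trust an extension of just a few bases, and spare junctional Ts could be appended uridines.

If both gaps close, I will report seven modules, after remapping RNA with an editing-tolerant aligner and ruling out variants in the DNA reads. A gap that stays open gets an equally tolerant search of all our DNA data and remains unassigned meanwhile.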